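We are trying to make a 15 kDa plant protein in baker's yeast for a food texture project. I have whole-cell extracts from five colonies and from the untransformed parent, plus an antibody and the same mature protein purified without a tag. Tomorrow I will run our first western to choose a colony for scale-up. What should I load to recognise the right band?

Blend purified protein into parent extract before adding sample buffer, and use that as tomorrow's position marker. Match the colonies' cell equivalents and approximate band strength. Extract can make a small protein lag, so a genuine product might look too large beside pure protein. Load pure protein, the blend, your colonies and plain parent in adjoining lanes. Choose a colony whose band matches the blend and is absent from the parent. This lag is known from one bacterial protein, so your first two lanes will show whether yeast extract causes it.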